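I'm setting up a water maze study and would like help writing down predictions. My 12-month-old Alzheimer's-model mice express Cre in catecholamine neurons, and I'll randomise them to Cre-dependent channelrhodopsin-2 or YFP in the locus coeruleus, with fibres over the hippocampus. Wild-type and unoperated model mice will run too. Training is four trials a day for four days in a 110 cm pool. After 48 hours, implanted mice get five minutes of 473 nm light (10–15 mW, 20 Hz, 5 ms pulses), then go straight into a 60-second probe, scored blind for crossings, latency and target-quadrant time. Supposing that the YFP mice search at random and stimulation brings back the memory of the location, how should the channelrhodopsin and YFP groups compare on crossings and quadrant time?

Random searching sets the baseline at about 25% of the probe in the target quadrant, or 15 seconds, with only incidental platform crossings. The question is whether anything besides memory could obscure or imitate a rise from there.

Blue light can warm tissue as well as open channels. Pulses of 5 ms at 20 Hz give a 10% duty cycle, so the average power is only 1 to 1.5 mW. Warming should be roughly a few tenths of a degree and fade quickly. The YFP mice receive the same light, along with the same virus injection, hippocampal fibre damage, tethering and handling, so these should not separate the groups.

Catecholamine release is specific to the channelrhodopsin group, and it could alter arousal and swimming speed, including through spikes travelling back to the locus coeruleus. That effect could outlast the light. A mouse swimming 20% farther at random would make roughly 20% more crossings and might arrive sooner, but it would still spend about a quarter of its time in each quadrant. Doubling crossings by speed alone would require about twice the distance, which is implausible in mice that already swim normally. Severe slowing could conceal a gain in crossings, but that is unlikely after terminal stimulation that ends before the swim. Speed and crossings at equivalent sites in the other quadrants can be read from the same tracks.

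Under the stated supposition, channelrhodopsin mice should make more platform crossings and spend more time in the target quadrant than YFP mice. Their quadrant time should exceed 15 seconds and move towards the wild-type value, with a shorter latency to the first crossing. YFP mice should remain near chance, resembling the unoperated model mice. Quadrant preference will be the clearest evidence of restored retrieval because it depends least on speed.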